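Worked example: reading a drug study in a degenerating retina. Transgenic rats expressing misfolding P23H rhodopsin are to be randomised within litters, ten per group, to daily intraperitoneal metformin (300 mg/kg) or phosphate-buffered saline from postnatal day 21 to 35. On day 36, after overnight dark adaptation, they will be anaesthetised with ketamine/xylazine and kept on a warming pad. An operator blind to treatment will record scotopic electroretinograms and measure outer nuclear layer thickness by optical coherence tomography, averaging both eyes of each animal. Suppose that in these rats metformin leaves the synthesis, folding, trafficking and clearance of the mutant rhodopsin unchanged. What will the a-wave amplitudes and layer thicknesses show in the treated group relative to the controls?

P23H rhodopsin misfolds, burdens the rod's protein quality control and disturbs its outer segment, so rods progressively die. Outer nuclear layer thickness reflects how many photoreceptors remain, while the scotopic a-wave mainly reflects the light-suppressible current of the surviving rods. If metformin changes nothing about how the mutant protein is made, folded, transported or removed, rods in both groups carry the same burden throughout treatment.

Could metformin alter the recording anyway? It affects glucose metabolism, ketamine/xylazine raises blood glucose, and the electroretinogram is sensitive to the retina's fuel supply. To mimic rescue or harm, the drug would have to leave the groups in substantially different metabolic states during recording. However, its plasma half-life is a few hours, the last dose comes the previous day, and it lowers glucose little in non-diabetic animals. Both groups receive the same anaesthetic and warming, and a brief glucose difference would not change the number of photoreceptor nuclei. This is unlikely to shift the comparison appreciably.

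A lasting difference would therefore require a separate action on rod survival, for example through AMPK signalling. The supposition does not exclude that, but it gives no reason to predict an effect large enough to alter a degeneration whose cause continues unabated. Randomisation within litters balances age and background, blinding limits measurement bias, and averaging the eyes correctly gives ten independent values per group.

The expected result is that **treated and control rats will have similar a-wave amplitudes and similar outer nuclear layer thicknesses**, differing only by ordinary variation between animals. Both groups will have smaller a-waves and thinner layers than healthy rats of the same age.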